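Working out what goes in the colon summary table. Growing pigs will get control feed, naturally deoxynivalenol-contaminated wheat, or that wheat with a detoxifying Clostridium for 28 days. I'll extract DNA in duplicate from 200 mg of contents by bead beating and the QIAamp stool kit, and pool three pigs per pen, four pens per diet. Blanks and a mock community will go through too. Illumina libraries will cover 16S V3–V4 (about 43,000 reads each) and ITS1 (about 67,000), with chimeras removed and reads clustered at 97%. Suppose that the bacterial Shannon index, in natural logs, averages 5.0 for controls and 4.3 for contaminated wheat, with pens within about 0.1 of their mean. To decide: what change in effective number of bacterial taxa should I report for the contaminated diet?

Shannon is logarithmic, so I need to exponentiate it before describing the change. Controls give exp(5.0), about 148 effective taxa, and contaminated wheat gives exp(4.3), about 74. Quoting the 14% fall in the index would understate the loss.

Could 43,000 reads be too shallow? Some rare taxa will be missed, which matters for total richness, but Shannon weights taxa by abundance. The sampling bias is roughly the number of taxa divided by twice the read count. Even with 2,000 taxa, that is only about 0.02, against a difference of 0.7. Both diets have similar depth and are biased in the same direction, so depth can't explain the gap. Pen scatter of 0.1, or about 10% in effective number, also leaves the groups well separated.

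The table entry will be **a reduction of about 50%, from roughly 148 to 74 effective bacterial taxa** (97% OTUs, pooled pen samples, n = 4 pens per diet).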